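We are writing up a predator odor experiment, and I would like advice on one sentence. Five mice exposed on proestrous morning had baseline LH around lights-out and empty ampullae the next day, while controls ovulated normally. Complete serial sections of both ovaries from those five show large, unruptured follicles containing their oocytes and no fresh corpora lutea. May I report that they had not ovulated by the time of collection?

Flat evening LH and empty ampullae arise either when follicles have not ruptured or when they ruptured early and the oocytes traveled onward. That second possibility ordinarily calls for searching the full oviduct and noting where any oocytes lie. However, early ovulation would have left fresh corpora lutea. Your complete sections show none, and the oocytes remain inside their follicles.

Your reading therefore stands without further dissection. Report that these five mice had no detected evening surge and had not ovulated by collection, and cite the histology in support.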